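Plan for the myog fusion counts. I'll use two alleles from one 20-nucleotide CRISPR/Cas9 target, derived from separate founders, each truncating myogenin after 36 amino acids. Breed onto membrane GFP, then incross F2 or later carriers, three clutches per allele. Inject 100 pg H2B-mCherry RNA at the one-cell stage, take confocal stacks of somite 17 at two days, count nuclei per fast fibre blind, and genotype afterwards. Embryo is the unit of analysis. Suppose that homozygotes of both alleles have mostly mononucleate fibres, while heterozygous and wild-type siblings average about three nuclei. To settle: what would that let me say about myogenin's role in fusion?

This would show that myogenin is required for most fast myocyte fusion in somite 17 by two days, and that one functional copy is enough for normal nuclear counts. Fibres still form without it, but most remain mononucleate.

Both alleles come from the same guide, so could they share an off-target mutation that causes the defect? It would have to arise in both founders, disrupt fusion itself, and lie close enough to myog to stay with each allele through the breeding. An unlinked mutation would segregate independently, affecting wild-type and heterozygous siblings as often as homozygotes. A defect that follows myog genotype in three clutches for each of two independent alleles makes that explanation remote.

Truncation after 36 amino acids removes the basic helix-loop-helix domain, so both alleles should be nulls. Siblings share the injection and imaging conditions, and counting is blind, with embryos as the replicates. I can attribute the fusion defect to loss of myogenin and go ahead with the crosses as planned.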